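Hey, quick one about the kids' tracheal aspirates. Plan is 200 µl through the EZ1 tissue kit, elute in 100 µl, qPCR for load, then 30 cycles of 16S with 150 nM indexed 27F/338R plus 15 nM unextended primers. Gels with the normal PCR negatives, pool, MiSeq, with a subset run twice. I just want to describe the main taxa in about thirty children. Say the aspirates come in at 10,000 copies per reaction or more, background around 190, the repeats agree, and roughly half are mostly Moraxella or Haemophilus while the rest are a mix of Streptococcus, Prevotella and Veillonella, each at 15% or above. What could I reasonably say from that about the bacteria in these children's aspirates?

With a sensitive PCR I'd wonder about reagent DNA, but 190 copies against at least 10,000 is roughly 2% at worst. A contaminant making up 15% would need about 1,500 copies, eight times your entire background. The extraction kit could add some that PCR negatives miss, but these are classic airway and oral genera, and a shared reagent wouldn't give different children such different, repeatable profiles. So you can reasonably say that the aspirates contain bacterial DNA well above background and show two broad patterns by relative 16S abundance: about half are dominated by Moraxella or Haemophilus, and the rest carry a mixed community of Streptococcus, Prevotella and Veillonella.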